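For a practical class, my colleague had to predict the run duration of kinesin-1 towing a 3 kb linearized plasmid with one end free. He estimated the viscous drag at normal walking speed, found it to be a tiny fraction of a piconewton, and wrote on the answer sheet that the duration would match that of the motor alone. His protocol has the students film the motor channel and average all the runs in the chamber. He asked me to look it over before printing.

The drag estimate is sound, but he should predict runs roughly 35-50% longer. Slowly diffusing DNA keeps a detached motor near the microtubule, probably letting it rebind too quickly for the camera to notice. Consecutive runs then merge. Tension on an anchored tether would expose those detachments as backward slips, but free DNA does not.

His pooled average would hide the increase. Students should label the DNA in a second color, fit colocalized and DNA-free runs with the same minimum duration, and bootstrap the ratio. Since the evidence is thin, they should also test whether shorter DNA shrinks it.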